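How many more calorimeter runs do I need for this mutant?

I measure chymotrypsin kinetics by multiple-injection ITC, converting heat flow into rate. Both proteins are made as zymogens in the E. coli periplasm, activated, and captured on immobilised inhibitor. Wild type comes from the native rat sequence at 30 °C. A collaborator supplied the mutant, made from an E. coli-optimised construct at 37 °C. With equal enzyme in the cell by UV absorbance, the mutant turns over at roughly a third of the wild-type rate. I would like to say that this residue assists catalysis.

Most people would first repeat the injections and recheck the reaction enthalpy. That sharpens Vmax for those two tubes, but a calorimeter has the same blind spot as a plate reader: you still divide by an enzyme concentration, and absorbance includes damaged molecules. Some of those may stick to an inhibitor perfectly well.

For proteases that fold reluctantly, recoding the gene or changing the culture temperature can by itself produce a severalfold gap in apparent kcat. Your samples differ in both respects, so spend your effort on new protein.

Above all, get both versions onto the same DNA sequence, differing only at the mutated codon, and grow them at the same temperature. The rat gene at 30 °C is a sensible first guess. To settle the choice, purify wild type grown at 30 °C and at 37 °C and go by specific activity, whatever the yields. Then keep strain, induction, activation and chromatography identical, simply increasing the volume if the mutant expresses badly.

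Make your replicates from independent cultures, since their spread is what the mutant's deficit must exceed. If you can, count functional sites with a burst titrant. Quote [active sites]/[total enzyme], and take kcat as Vmax/[active sites].

Back at the instrument, look for rates that decline in later injections. Once you have excluded product inhibition, try v = Vmax/(1 + Km/[S] + [S]/Ki). When Km is close to Ki or to your final substrate concentration, kcat and Km are hard to separate, and their ratio is more trustworthy. Finally, produce both proteins together under a second condition and confirm a similar fold loss.

Support for this effect comes from a single protease, and the folding explanation is unproven, so treat your two wild-type preparations as a local check. If you must write now, give apparent constants and say that residue, gene and temperature cannot be disentangled.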